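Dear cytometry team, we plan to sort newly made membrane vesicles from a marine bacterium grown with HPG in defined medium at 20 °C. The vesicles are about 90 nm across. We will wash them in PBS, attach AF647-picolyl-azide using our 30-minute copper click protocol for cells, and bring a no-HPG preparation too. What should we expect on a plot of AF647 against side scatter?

Thank you for the details. You are carrying a staining method from large objects over to very small ones. Signal shrinks with the number of sites available to label, while the instrument's noise stays the same, so a population that was comfortably resolved can merge with the blank.

Each vesicle holds a tiny fraction of a cell's protein. We suspect that you will see a shoulder on the no-HPG distribution, with no separate cloud, and might conclude that few vesicles contain new protein.

HPG-labeled virions, which are similar in size, have this difficulty. For them the starting method is a six-hour click without oxygen and with very dilute dye, which can raise brightness and reduce background. Why the background falls is unknown, and we can't promise that vesicles will respond alike or stay intact.

Please divide both your labeled and control preparations between 30 minutes and six hours. Use argon-bubbled solutions and about 250 µL per reaction, containing 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM fresh sodium ascorbate and just 0.1 µM dye. Keep the tubes closed with little headspace, dark and at room temperature, and wash afterwards. We will run all four at fixed settings. If labeling is the limitation, the long reaction should stand further from its own control. Keep the short one only if it resolves your vesicles adequately.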